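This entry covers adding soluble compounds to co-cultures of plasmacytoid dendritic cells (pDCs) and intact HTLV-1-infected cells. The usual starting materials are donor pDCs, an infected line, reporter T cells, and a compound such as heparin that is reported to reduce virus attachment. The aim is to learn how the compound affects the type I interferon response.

1. Base your prediction on the form of the virus, and expect heparin to raise contacts and interferon here. Virions embedded in surface matrix probably escape competition, while heparin may bridge matrix and pDC.
2. Confirm contact dependence with infected-cell supernatant and a 0.4 µm transwell. Run a soluble TLR7 agonist with and without compound to detect altered responsiveness.
3. Mix about 20,000 cells of each type and measure interferon at 20–24 hours. Compare within donor and line, since both vary. Titrate, because the evidence for enhancement is limited.
4. At 4–5 hours, gently harvest parallel low-adherence wells containing fluorescent infected cells. Fix, stain for CD123, and image about 8,000 events to verify true pairs.
5. Calculate conjugates / (conjugates + single pDCs + single infected cells). Hold the input ratio constant, since it affects this fraction.
6. Measure transmission to reporter cells separately, because it can stay level while sensing rises.
7. Include the envelope's receptor-binding domain to show that inhibition is detectable.

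More conjugates and interferon, with an unchanged agonist response, support increased adhesion.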